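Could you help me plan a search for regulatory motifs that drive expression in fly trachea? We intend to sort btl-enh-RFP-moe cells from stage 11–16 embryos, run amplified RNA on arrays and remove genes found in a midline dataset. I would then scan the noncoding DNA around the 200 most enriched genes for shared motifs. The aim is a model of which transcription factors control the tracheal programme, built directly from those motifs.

Your model depends most on which cells supply the RNA, so settle that before choosing motif software. This sort enriches trachealess only about twofold over whole embryos, and transcripts from beyond trachea and midline remain common. Amnioserosa transcripts are prominent and will survive a midline filter. You could find a convincing motif that belongs to another tissue.

The extra RNA might come from amnioserosa, lateral ectoderm and endoderm, where the reporter is also detectable, or from unlabelled or autofluorescent cells that travel with the positives.

1. Choose qPCR markers specific to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Confirm that each amplifies readily from unsorted cells, so that its later absence means something.
2. Dissociate reporter-free embryos and use their cells to place the fluorescence gate.
3. Sort several small, independent collections, saving unsorted cells from each.
4. Compare every marker between the paired fractions. Accept the sort only if tracheal markers climb strongly and all the others, midline excepted, almost disappear. A failure reveals a mixture without telling you how it arose.
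5. If it fails, first try a label more restricted to trachea. Narrow the gate and reject clumps too, since changing the label may leave carryover untouched. The improvement is not known in advance, so repeat steps 2–4 after every change.
6. Collect the array samples using the label and gate that passed. Rank genes by enrichment and apply your midline control.
7. Search around the top genes for motifs, using comparable regions from expressed but unenriched genes as background, and match the motifs to candidate factors.

If no sort passes, the btl data can still nominate genes. In that case, confirm their tracheal expression by in situ hybridization and build the motif search from the confirmed genes alone.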